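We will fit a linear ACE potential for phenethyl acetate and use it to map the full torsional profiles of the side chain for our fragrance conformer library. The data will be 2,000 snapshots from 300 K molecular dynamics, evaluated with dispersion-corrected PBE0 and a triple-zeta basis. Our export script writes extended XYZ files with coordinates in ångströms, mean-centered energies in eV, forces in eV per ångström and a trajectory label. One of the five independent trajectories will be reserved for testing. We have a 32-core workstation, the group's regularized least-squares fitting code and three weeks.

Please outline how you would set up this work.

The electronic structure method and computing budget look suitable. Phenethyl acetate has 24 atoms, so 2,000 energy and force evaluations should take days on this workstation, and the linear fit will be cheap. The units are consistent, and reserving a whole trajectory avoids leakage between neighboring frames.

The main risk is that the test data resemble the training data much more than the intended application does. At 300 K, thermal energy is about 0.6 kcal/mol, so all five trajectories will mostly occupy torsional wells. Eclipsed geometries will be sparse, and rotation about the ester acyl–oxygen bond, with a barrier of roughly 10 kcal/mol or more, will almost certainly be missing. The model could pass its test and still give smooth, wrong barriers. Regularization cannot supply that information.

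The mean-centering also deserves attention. One shared reference avoids offsets between batches, but what does the model assume that reference means? In ACE, the one-body terms are the energy of separated atoms, so leaving them at the training mean removes the binding well. That much follows from the model's form. It took actual fitting to learn that this can also produce a false energy drop along an unsampled torsion with every bond intact, while ordinary test errors look slightly better. The observation rests on few scans, though plotting a fitted ester rotation against PBE0 would expose it here.

I would calculate each isolated element in its ground spin state at the training level and subtract the summed atomic energies from the raw totals. Fit those binding energies with the forces, without centering or an intercept. Replace about 600 snapshots with restrained geometries spanning all four side-chain torsions. Allow a week for labeling and another for fitting, then accept the potential for the library if withheld scans match within about 0.5 kcal/mol.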